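Anyone studying muscle repair might suppose that a bigger injury gives a better view of stem cells springing into action. But barium chloride, injected to destroy mouse muscle fibers, kills stem cells too, and generous volumes leave fewer survivors, which divide later. The difficulty is a general one: a treatment can degrade the very system needed to report its effect.

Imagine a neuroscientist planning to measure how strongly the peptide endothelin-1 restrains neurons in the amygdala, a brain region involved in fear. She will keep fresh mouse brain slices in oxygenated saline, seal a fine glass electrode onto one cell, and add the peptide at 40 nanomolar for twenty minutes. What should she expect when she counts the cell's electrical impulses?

Like the injection, her dose acts on a whole tissue, so any disruption it causes will be folded into her result. The muscle biologist needs surviving stem cells, and she needs an undisturbed contact with a healthy neuron. As it happens, blood vessels in a slice can still tighten, and endothelin-1 makes them do so at just 1 nanomolar. She should expect an unstable recording, probably because the tissue moves, and no impulses at all. Whether neurons actually die is unknown, but the trace will look like overwhelming inhibition.

She cannot credit that silence to the neuron's own receptors. She needs a dose too low to stir the vessels, around 200 picomolar, or one two-hundredth of what she planned. There, recordings last beyond half an hour and firing declines without stopping. She should watch a large vessel beside the electrode, and dilute further if it narrows or the tissue shifts.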